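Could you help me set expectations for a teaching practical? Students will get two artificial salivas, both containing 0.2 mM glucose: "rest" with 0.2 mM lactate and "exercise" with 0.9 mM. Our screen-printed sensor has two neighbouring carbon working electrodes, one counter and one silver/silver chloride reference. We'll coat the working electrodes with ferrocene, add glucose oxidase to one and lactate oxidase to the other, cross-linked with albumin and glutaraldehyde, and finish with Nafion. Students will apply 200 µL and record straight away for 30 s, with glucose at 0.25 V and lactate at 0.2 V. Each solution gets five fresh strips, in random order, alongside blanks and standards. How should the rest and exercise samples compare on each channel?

Let's draw the two electrodes and mark what changes between samples. Glucose stays at 0.2 mM, while lactate rises 4.5-fold. Each enzyme oxidises its own substrate, and ferrocene carries the electrons to the carbon. Some electrons go to oxygen instead, so the exercise sample also generates more hydrogen peroxide at the lactate electrode.

Could that peroxide raise the glucose reading? It wouldn't cancel between samples, and glucose-only standards wouldn't reveal it. However, in 30 seconds it diffuses roughly 0.3 mm, while printed electrodes are usually around a millimetre apart. Whatever arrives is diluted and meets carbon at 0.25 V, where peroxide oxidation is very slow. To mimic even a 10% glucose rise, it would have to match the current from 20 µM glucose, which is implausible here.

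Next we have the shared counter and reference. The exercise sample draws more total current, so could it shift the glucose electrode's potential? The reference carries essentially no current, and roughly a microamp through a kilohm of solution loses only a millivolt. We would need tens of millivolts to matter. With the same base recipe, chloride is also the same in both samples, so the reference potential matches.

Finally, we should ask whether the lactate current scales in proportion. Nafion hinders the lactate anion, but it does so in samples and standards alike. Enzyme saturation and competition from oxygen can bend the response, so the current ratio need not be exactly 4.5. Standards in the same artificial saliva, spanning both concentrations and read at the same time point, account for that.

We should therefore expect rest and exercise to give the same glucose signal within strip-to-strip scatter, both reading about 0.2 mM. The lactate signal should be clearly higher for exercise, probably severalfold after blank subtraction, and should calibrate to about 0.9 mM against 0.2 mM.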